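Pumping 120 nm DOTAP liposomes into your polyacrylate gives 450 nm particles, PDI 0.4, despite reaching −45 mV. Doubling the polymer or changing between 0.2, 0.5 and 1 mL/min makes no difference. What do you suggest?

My best bet is that all three pump rates are too slow, so they aggregate alike. Early liposomes probably turn negative and bind the positive ones arriving later, even in excess polymer. The clusters then get coated, giving you −45 mV anyway. Check that the starting liposomes still measure 120 nm in the coating buffer, then try these in order:

- Inject the liposomes all at once into an equal volume of vortexing polymer. Deliver 1 mL in four seconds or less, and compare size and PDI with a pumped batch.
- Reduce collisions during coating. Dilute the liposomes five to tenfold, to about 0.1 to 0.2 mg/mL, and test both lower and higher polymer concentrations.
- Use shorter chains. Around 5 to 15 kDa bridges much less than 100 kDa or above.
- Control the medium. Use 5 to 10 mM HEPES at pH 7 to 7.5, without divalent ions, and check the pH after dissolving the polymer. Compare 0 and 10 mM NaCl.
- Stiffen the membrane. Polyanions can rupture and fuse pure DOTAP vesicles, so try 20 to 30 mol% DOTAP in DSPC/cholesterol.

For a quick diagnosis, dilute the 450 nm sample tenfold and remeasure to exclude a viscosity artifact, then bath sonicate briefly. A fall toward 150 nm after sonication suggests loose clusters, while no change suggests tight bridging or fusion.

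Screen at 1 mL scale, aiming for 130 to 170 nm and PDI below 0.2. If rapid injection, dilute liposomes and short polymer still fail, change the lipid composition.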